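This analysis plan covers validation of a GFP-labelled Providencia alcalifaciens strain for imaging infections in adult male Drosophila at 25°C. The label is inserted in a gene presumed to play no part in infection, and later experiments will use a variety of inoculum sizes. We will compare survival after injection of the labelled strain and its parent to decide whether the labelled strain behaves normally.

The customary validation accepts overlapping curves at one fully lethal dose, which can pass a weakened strain. At least one mutant of this species kills flies normally at about 30 colony-forming units (CFU), but more slowly and less often at about 10. Showing that the assay detects some other defective strain would not close that gap.

We will therefore test both doses. The lower comparison will count only if a few parent-infected flies survive, and otherwise will be repeated with less inoculum. Strains will be injected on the same day, with plating to verify matching viable counts.

Each group, including a buffer control, will contain 60 flies, checked every 2–6 hours for four days. Curves will be compared within each dose by log-rank test.

A difference at the lower dose alone will trigger a repeat at matched counts. If it persists, we will reject this labelled strain. If the curves overlap at both doses, we will report no survival difference detected and adopt the strain for imaging within that range.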